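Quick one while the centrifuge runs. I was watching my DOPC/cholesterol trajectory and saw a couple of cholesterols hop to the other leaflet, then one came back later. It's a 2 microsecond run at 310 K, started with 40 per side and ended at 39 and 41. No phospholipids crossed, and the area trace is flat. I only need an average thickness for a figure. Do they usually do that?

Yes, that's normal. Cholesterol has only a small hydroxyl for a headgroup, so it crosses a fluid bilayer quite easily, and a few flips in 2 microseconds of DOPC at 310 K are unsurprising. Phospholipids typically take hours or longer, which is why yours stayed put. Ending at 39 and 41 is an ordinary fluctuation and won't noticeably affect the average thickness.

With a flat area trace, go ahead and make the figure. Drop the first 100 to 200 ns, take the distance between the mean phosphorus heights of the two leaflets in each frame, and average over the rest. Splitting that stretch into about five blocks gives you a reasonable standard error. Because this uses only DOPC phosphorus atoms, you don't need to reassign the cholesterols that moved.

Centre the bilayer in the box first so that periodic wrapping doesn't distort the distance, and call it phosphate-to-phosphate thickness in the caption, since other definitions give different numbers.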